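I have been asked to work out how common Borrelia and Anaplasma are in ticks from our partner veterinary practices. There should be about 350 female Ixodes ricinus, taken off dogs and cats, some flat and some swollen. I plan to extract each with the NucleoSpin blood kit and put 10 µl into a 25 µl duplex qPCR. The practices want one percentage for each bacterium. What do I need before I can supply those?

I need negatives I can trust. At 10 µl, extracts like these can block detection completely, even when the tick was flat, which would make both percentages too low. Labs differ in their results, so I must test mine. I'll spike both targets into reactions for about 20 negatives, run them at 10 and 2 µl beside a spike-only control, and count each target's failures separately. If nothing is inhibited, I'll keep 10 µl with spot checks. If there are failures and 2 µl clears them, I'll retest at 2 µl every extract negative for either target.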